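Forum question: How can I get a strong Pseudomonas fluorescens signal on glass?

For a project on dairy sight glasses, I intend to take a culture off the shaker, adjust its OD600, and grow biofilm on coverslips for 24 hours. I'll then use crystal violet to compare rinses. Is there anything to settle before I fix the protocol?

Best answer: Test how you grow the starter. Acinetobacter baumannii makes much more 24-hour biofilm on glass from unshaken starters, even at matched OD. That isn't established for your species, so split one culture into static and shaken starters of equal age, dilute both to the same OD600, and compare blank-corrected staining at 24 hours. Do this on three separate days. If static wins consistently, adopt it, and otherwise take the more reproducible option. Then use that single starter condition for all your rinses and their untreated controls.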